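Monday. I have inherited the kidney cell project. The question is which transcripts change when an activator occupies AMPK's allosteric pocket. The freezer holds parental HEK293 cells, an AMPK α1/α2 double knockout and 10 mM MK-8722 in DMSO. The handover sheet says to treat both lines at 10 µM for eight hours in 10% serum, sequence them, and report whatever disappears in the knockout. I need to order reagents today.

What would disappearance in the knockout tell me? It would show only that a response needs AMPK. This much MK-8722 can hinder mitochondria, and the resulting AMP also works through AMPK, so I would be crediting the pocket with stress responses. Even at 2.5 µM, roughly half of the Thr172 response may depend on AMP sensing.

My first job is therefore to find the dose. I'll run half-log steps from 0.1 to 10 µM, keeping the eight hours and the serum, with vehicle and phenformin wells for comparison. I need antibodies against phospho-ACC, phospho-raptor and phospho-Thr172. I'll sequence at the smallest dose where the first two are strong and the third has barely moved, probably 1 µM or below.

Serum might bind some drug, but I haven't measured that, and a guess cannot justify a tenfold increase. Little is known about the window under my conditions anyway. If Thr172 rises at every effective dose, I'll check oxygen consumption, since protection from phosphatases could also explain the rise.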